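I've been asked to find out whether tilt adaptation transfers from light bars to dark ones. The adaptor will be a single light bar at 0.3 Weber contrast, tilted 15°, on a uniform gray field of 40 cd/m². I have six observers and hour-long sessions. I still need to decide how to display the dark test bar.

This is transfer between stimulus classes, where swapping the figure can swap its surroundings too. That can cost part of the aftereffect, perhaps because adaptation is bound to the scene. An illusory contour made of offset lines can seem not to transfer to a bar on gray, so there I would put continuous, inducer-like lines behind the test. My faint bar would be susceptible as well.

But that loss requires two different backgrounds, and my adaptor has nothing around it except gray. A test on the same gray is already matched.

I'll draw the dark bar on the 40 cd/m² field and take an unadapted baseline. I'll include light test bars as the within-class reference, with their own baseline, counterbalance the blocks, and calculate each aftereffect as the shift in fitted subjective vertical.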